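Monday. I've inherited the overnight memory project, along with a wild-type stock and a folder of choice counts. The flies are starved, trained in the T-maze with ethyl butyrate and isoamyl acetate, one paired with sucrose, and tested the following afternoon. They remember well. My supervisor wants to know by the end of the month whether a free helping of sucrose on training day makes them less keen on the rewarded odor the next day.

My instinct is to put them back through the maze with sugar and clean air. But sugar in those tubes leaves the memory intact, and I could spend the month wrongly deciding that it is resistant. The helping has to come in a vial like the ones they starve in.

Would any place unlike the training apparatus do? I can't assume so. Vials work even when flies were trained in vials, so contrast with training isn't the active ingredient. Nobody has identified what is, and I should copy the housing closely. I also mustn't scent the vials, since sugar with a new odor spares the old memory. I'll prepare them well away from our ester bottles.

Before and after training, the flies will live in 25 ml vials with 3 ml of 1% agar and a filter paper strip, at about 23°C and 60% humidity. I'll line matching vials with dried sucrose paper, and control vials with plain paper. It must be sucrose, as arabinose or fly food won't do the job.

If I train at 10:00, both groups go into their lined vials at 13:00 for five minutes. I'll handle them together and swap which goes first each run. Then they return to sugar-free agar until the maze test at 13:00 the next day, 27 hours after training.

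For each set, I'll subtract flies choosing the unrewarded odor from those choosing the rewarded one and divide by the total. Two sets with opposite odors rewarded average into one replicate, and I want at least ten per condition.

Someone will ask whether the flies are merely full. I'll include five minutes of ordinary food in one extra group, and sucrose three hours before training in another. Both should remember, as should the plain-paper group.

If nothing drops, I'll inspect the containers and look for stray odors first. If scores fall, I'll write "reduced expression," because learned neural responses can outlast the exposure. With just one laboratory's evidence behind this, I'll pilot it this week and claim nothing beyond sucrose or about a day.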